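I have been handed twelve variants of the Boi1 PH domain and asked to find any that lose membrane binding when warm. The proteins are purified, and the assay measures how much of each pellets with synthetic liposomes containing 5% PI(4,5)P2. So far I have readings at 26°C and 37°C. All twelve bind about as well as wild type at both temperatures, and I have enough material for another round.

Most people would raise the temperature next. Is there any reason I shouldn't? In living yeast I would try 35°C, because some full-length boi1 mutants fail there and recover at 37°C, possibly through a heat-induced rise in PI(4,5)P2. That kind of compensation needs a cell that responds to heat. My tubes contain purified protein and a lipid mixture that I set, so nothing can make extra PI(4,5)P2. I will go hotter as usual, trying 40°C and 43°C, with wild type alongside and liposome-free tubes to catch protein that pellets through aggregation.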